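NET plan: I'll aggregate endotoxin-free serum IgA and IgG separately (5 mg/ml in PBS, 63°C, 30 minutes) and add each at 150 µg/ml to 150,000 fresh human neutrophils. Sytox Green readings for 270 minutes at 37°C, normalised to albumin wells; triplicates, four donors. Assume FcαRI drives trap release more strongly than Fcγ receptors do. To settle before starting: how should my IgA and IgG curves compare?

Both receptors signal when clustered, so your curves will depend on the aggregates as well as the antibody class. IgA and IgG unfold differently, and identical heating need not give the same particle sizes or aggregated fraction. To cancel a real FcαRI advantage, though, the IgA would have to be substantially poorer at cross-linking. At 150 µg/ml, both preparations should supply plenty of multivalent material, so I would expect size to alter the gap more readily than reverse it. Light scattering or size exclusion would check this, and equally coated plates would help if you later want to attribute the size of the gap to class alone.

Sytox also reports cells that simply become leaky. Fresh neutrophils should show modest background death over 270 minutes, and albumin wells capture that, so it is unlikely to decide the ranking. A quick endpoint image can confirm extracellular DNA strands.

On your assumption, the curves should start together near the albumin baseline, then IgA should climb more steeply, probably earlier, and remain above IgG through the later readings. IgG should rise more modestly above albumin. The gap may narrow if IgA plateaus, so compare areas under the curves within each donor as well as endpoints.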